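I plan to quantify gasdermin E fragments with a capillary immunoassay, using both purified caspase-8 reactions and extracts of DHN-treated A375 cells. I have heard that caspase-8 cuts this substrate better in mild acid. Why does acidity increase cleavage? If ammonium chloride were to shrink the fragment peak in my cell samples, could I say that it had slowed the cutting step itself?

Compare the purified proteins at pH 6.5 and pH 7.4 first, because only a cell-free reaction isolates the cutting step. Use matched MES/HEPES buffers and 2 µM gasdermin E, with and without 100 nM caspase-8. At 0, 30 and 120 minutes, estimate the fraction cleaved from the intact and fragment peaks. Confirm at pH 6.5 that a caspase inhibitor and the D270A mutation each remove the product.

Expect weak cleavage at neutral pH and markedly more at 6.5. That comparison shows that pH acts on the reaction, though it does not tell you whether acid alters the enzyme, the substrate or their interaction.

In DHN-treated cells, which acidify, this improved cutting likely contributes. However, acidity also promotes the upstream activation of caspase-8, and that could be the larger influence. Adding 5 mM ammonium chloride can affect both, so a smaller peak would not separate them.

Use the ammonium chloride samples to judge whether the cellular response needs acidity, and rest your claim about the cutting step on the purified reactions.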